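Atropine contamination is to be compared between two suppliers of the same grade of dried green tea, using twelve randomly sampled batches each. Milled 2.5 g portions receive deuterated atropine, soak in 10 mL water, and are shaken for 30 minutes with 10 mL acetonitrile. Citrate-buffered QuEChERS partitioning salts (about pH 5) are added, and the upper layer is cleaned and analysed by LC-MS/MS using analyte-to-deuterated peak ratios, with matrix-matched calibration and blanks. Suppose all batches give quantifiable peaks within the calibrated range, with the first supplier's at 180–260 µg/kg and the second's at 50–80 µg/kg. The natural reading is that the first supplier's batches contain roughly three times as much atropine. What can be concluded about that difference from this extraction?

The pH catches my eye first. Atropine has a pKa near 10, so at pH 5 it's almost entirely protonated, and some may stay in the water. But the salted-out acetonitrile layer is quite wet and can carry organic cations, and the deuterated atropine went in before extraction. Both forms should partition almost identically, so even a substantial loss leaves their ratio intact. Poor recovery would matter if the peaks became too small, and all of yours are quantifiable and within range.

Could one supplier's tea suppress ionization more? It could, but the standard elutes essentially with the analyte and shares that suppression, as it shares cleanup losses. With matrix-matched calibration and the same grade of tea, any remainder should be far short of threefold. The blanks cover background contamination, and hydrolysis in solution would affect both forms alike.

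What the standard can't correct is atropine that never leaves the plant particles. Still, these are milled, soaked and shaken for half an hour in aqueous acetonitrile, which dissolves atropine and its salts well. To create this gap, the second supplier's material would have to withhold at least two-thirds of its atropine, batch after batch, under identical treatment. That isn't credible for such a soluble compound in such similar material.

Then there's patchiness, since contamination tends to come from scattered weed fragments and 2.5 g is a small portion. That could misrepresent an individual batch, but random scatter wouldn't sort twelve randomly chosen batches per supplier into groups where the lowest of one, 180, is more than twice the highest of the other, 80. The range midpoints, 220 and 65, differ by about 3.4 times.

So I'd take the result at face value. The first supplier's batches contain roughly three times as much atropine, and the extraction supports that comparison as it stands.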